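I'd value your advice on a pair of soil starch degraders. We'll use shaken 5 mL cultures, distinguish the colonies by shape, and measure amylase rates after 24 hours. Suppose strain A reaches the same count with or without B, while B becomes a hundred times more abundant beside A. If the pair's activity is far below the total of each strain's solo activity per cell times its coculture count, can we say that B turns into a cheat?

Look at how far you are extending a per-capita measurement: to a population a hundred times the one it came from. Whenever total production flattens as numbers rise, average production per member falls automatically, whoever the neighbours are.

Amylase accumulation can flatten with density in such bacteria. Imagine that B alone sits at the density giving half its maximal activity. A hundredfold increase would then roughly double its contribution, and your estimate for it would be about fifty times too high. You would accuse B of cheating for making exactly what it would make alone at that density.

The shortfall is uninterpretable until you have measured activity against final density for both strains separately, at fixed starting starch and harvest time. Bring B up to its coculture count with graded doses of A's spent medium, beginning around 1:40 to 1:10. Remove A's enzyme by ultrafiltration, using 30 kDa for amylases above 50 kDa, and confirm that the filtrate has no activity. Try another donor's medium too, since differing curves would mean that density alone doesn't set B's output.

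After checking that supernatant rates add, sum the curves at the coculture counts. Activity below that expectation is an apparent fall in secretion, though calibration can also overpredict for rescued strains. Report that gap with its uncertainty, alongside the growth effect, which is the expectation minus the plain monoculture sum.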